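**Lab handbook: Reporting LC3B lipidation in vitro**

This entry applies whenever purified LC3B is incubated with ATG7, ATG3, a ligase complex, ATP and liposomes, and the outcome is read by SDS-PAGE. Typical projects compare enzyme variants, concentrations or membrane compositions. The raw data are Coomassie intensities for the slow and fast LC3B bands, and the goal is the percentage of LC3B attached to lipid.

1. **Include a reaction without ATG3.** ATG7 generates soluble AMPylated LC3B, which can run with LC3B-II and make inactive conditions look active. This control exposes it, whereas withholding ATP eliminates both forms.
2. **Preclear the proteins, and add ATP-free and liposome-free controls.** Real product requires both ingredients, while aggregates and tube binding add pellet background.
3. **Sediment the liposomes before adding any detergent.** Begin with about 180,000 × g for 30 minutes. This is the essential step, because the conjugate travels with the membranes and leaves the intermediate behind.
4. **Remove all supernatant promptly, equalize the fraction volumes and load equally.** The two lanes can then be summed, provided staining is linear.
5. **Divide the fast pellet band by all LC3B in both lanes, and multiply by 100.** Counting the soluble fast band as product inflates the answer. Its amount can vary between reactions, so a fixed correction is unreliable.
6. **Track each lipid mixture with a fluorescent tracer.** Unrecovered membranes lower the result, so extend the spin or use flotation when necessary.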